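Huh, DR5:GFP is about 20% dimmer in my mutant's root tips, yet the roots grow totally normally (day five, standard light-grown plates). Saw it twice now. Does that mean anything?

It may be a real, small drop in auxin response, but on its own it doesn't mean much. Roots tolerate modest changes in auxin signaling, so 20% less DR5 with normal growth is no contradiction. It is also within the range that seed batches and reporter lines can differ by.

The first thing I'd suspect is the reporter background. A mix of hemizygous and homozygous seedlings, or partial silencing after the cross, would reproduce nicely if you used the same seed both times. Check that the reporter is homozygous, and compare two or three independent mutant families with wild-type siblings from that cross. Imaging is the other likely source, since mounting depth and time on the slide both affect brightness. Grow the genotypes on the same plate and image 15 to 20 roots each in alternating order, with fixed, unsaturated settings. Measure the same region blind, subtract background, and treat each sowing as a replicate.

If the difference varies between families or disappears against siblings, I'd let it go. If it follows the mutation, look at the pattern too. A shifted maximum or missing columella signal is more informative than uniform dimming, and a slightly smaller columella can lower total signal without changing brightness per cell.

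Should auxin matter to your project, a mild challenge is the cheapest way to expose a buffered defect. Turn plates 90 degrees and follow bending over eight hours, or measure root growth on 0, 10, 30 and 100 nM IAA. Resistance to IAA would point toward response or uptake, while normal sensitivity leaves reduced supply open. Growth in constant light can hide a weak supply defect, so also try vertical plates for three days in darkness, then four in continuous light. This can give the mild biosynthesis mutant wei8 wandering roots and degenerating meristems. Other mutants may not respond alike, so include wei8 and wild type as controls. R2D2 would give you an independent, ratiometric readout, but I'd only invest in that cross if something else turns up.

Otherwise, note it as slightly reduced DR5 signal with normal growth and carry on. Just avoid calling it 20% less auxin, because DR5 reports transcriptional response and isn't a linear measure of concentration.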